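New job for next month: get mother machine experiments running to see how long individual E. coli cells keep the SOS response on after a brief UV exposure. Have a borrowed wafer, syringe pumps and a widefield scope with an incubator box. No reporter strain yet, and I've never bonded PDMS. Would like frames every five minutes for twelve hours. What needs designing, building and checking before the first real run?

I'll start the strain and PDMS practice together. My first choice is a sulA promoter driving fast-maturing GFP on a low-copy plasmid in nonmotile MG1655, plus constitutive mCherry for segmentation. Stable GFP lingers, so I'll score SOS duration from production rate, corrected for growth. Chromosomal integration is better if copy number noise matters. If I add a degradation tag there, I'll start with the mild ASV, since AAV or LVA can erase a single-copy signal. That varies between constructs, so I'll check brightness and decay against an untagged version. Deleting sulA would reduce losses from filamentation, but changes division recovery.

The wafer needs channels about 1 to 1.3 µm wide and high and 25 µm long, and I'll ask whether it's silanised. I'll mix PDMS 10:1, degas, cure overnight at 65 °C, punch ports and clean with tape. Bonding to a No. 1.5 coverslip needs a plasma cleaner, about 30 seconds' treatment and a ten-minute bake at 80 °C.

After passivating with BSA, I'll spin in concentrated cells and flow M9 glucose with casamino acids and 0.01% Pluronic F-108 at 10 µL/min, allowing three hours at 37 °C before exposure.

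UV delivery needs the earliest test, because ordinary glass blocks 254 nm. I'll irradiate through thin PDMS, shielded, measure the dose through a matching slab and try 2 to 20 J/m². Quartz coverslips are the fallback.

Last comes a twelve-hour run without UV to check leaks, autofocus and imaging-induced SOS, keeping blue light minimal since it also drives photoreactivation.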